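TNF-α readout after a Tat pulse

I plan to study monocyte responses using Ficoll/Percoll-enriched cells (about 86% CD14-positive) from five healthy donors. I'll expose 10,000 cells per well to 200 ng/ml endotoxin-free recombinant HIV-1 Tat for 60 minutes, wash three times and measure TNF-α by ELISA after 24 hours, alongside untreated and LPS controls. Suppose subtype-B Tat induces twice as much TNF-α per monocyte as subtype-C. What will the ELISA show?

The straightforward expectation is about twice as much TNF-α in the subtype-B wells as in the subtype-C wells, after subtracting the untreated background. Each well starts with the same number of monocytes, and the ELISA measures what they have released into the same volume.

The cells that are not CD14-positive could undo this if they made a large share of the TNF-α themselves. Each well holds about 8,600 monocytes and 1,400 other cells, probably mostly lymphocytes. Resting lymphocytes generally make little TNF-α compared with stimulated monocytes, and only a tiny fraction of T cells from healthy donors would recognize Tat as an antigen. To match the monocytes' output, this minority would have to secrete about six times as much per cell. Even if it added a fixed amount equal to a tenth of the subtype-C monocyte signal, the ratio would only move from 2.0 to about 1.9.

Those cells are also unlikely to be needed as helpers, since monocytes produce TNF-α directly in response to innate stimuli. Any modest help would be available in both conditions, because the two Tat proteins are tested on the same preparation from each donor.

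The twofold expectation therefore holds. Untreated wells should be low, LPS should give a strong response, and subtype B should give roughly double the background-corrected concentration of subtype C. Absolute amounts may differ severalfold between donors, so read concentrations within the range of the standard curve, calculate the B-to-C ratio for each donor and summarize the five paired comparisons on a log scale. Those ratios should scatter around two.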